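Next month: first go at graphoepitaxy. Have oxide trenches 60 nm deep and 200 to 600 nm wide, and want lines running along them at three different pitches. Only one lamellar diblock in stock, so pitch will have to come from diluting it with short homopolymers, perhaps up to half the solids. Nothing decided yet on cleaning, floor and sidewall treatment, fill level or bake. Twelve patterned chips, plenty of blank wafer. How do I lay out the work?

Establish the three pitches on blank wafer first. Try 0, 15, 30 and 50% homopolymer, split to match the block ratio. Very short chains barely swell the pitch and can shrink it, so choose roughly a quarter to half the matching block's length.

Assuming PS-b-PMMA, you want neutral floors and PMMA-wetting oxide walls. Clean with oxygen plasma, then screen random copolymer brushes against every blend, since dilution can shift neutrality. Start at 220 °C for 10 minutes under nitrogen, checking thickness for homopolymer loss.

Spend three chips on wall treatment, six on two fill levels per blend, and three on repeats. Aim for about one pitch deep, spinning thin because trenches collect polymer. Brushes also coat walls, so if lines cross the trenches, try a slightly more selective brush.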